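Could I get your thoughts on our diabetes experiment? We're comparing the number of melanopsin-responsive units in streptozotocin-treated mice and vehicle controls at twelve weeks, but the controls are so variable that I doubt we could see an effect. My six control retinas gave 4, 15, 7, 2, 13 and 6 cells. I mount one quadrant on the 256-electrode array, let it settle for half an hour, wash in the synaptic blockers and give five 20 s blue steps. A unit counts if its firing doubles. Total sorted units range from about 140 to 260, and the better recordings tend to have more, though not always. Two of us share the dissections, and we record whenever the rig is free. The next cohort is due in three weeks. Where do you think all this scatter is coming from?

I suspect much of it is sampling noise from counting so few cells. With a mean of about 8, chance alone gives a standard deviation near 2.8, against your 5.1. That is roughly 30% of the variance, although six retinas give only a rough estimate. For the remainder, I'd look at these in order:

- Recording yield varies almost twofold. Remove vitreous carefully, set a minimum quality standard in advance, and express responders relative to total units. Yield alone is unlikely to explain a range of 2 to 15.
- The doubling rule depends heavily on baseline firing, so nearly silent cells pass by chance while active ipRGCs fail. Require a statistically clear increase with a minimum number of extra spikes, and include firing after light offset.
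- Light history and dissection may differ between you. Standardise dark adaptation and red light exposure, and leave about five minutes between steps so later responses don't fade.
- Quadrants differ in their ipRGC subtype mix. Mark the eye's orientation and always use the same region and eccentricity.
- Time of day can modestly affect responses, so keep to a fixed window of two or three hours.

Start with the existing data. Inspect the rasters, rescore them, compare the first and fifth steps, and plot responder fraction against dissector, time and quadrant, if known. If rescoring or normalising pulls the retinas together, much of the fix is in the analysis. Then rehearse the protocol on two or three spare mice, each taking one eye.

For the cohort, record two to four pieces per mouse, interleave the groups, balance them between dissectors and score blind. Use a negative binomial mixed model with mouse as a random effect and log total units as an offset. Report raw counts too, since diabetes could change total yield. At the present scatter, detecting a halving would take roughly 25 to 30 mice per group, so consider keeping one retina for melanopsin staining as an independent measure.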